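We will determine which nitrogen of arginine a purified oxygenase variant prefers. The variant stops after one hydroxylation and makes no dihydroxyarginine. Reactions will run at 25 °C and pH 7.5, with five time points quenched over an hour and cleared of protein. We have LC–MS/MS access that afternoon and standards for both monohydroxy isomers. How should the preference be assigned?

Comments: The draft infers what an enzyme made from what a vial later contains. That inference fails when an unstable product turns into one of the compounds being counted. Nδ,Nω-dihydroxyarginine can revert to monohydroxyarginine without enzyme, probably leaving an isomer that the enzyme need never have made. Assays that produce it therefore call for aging and reanalyzing the quenched sample.

That route, however, needs a doubly hydroxylated product, and this variant makes none. Neither isomer can arise by reversion, so an ordinary time course will serve.

1. Run the reactions beside a no-enzyme control.
2. Quench, remove protein and analyze as scheduled.
3. Distinguish the isomers, which can coelute, by diagnostic fragments calibrated against the standards.
4. Report the ratio of their initial formation rates as the variant's preference.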